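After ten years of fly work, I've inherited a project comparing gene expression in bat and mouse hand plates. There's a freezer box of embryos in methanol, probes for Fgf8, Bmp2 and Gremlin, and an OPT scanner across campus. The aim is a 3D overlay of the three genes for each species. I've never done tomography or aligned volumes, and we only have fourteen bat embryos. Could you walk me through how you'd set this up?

I'd stain one gene per hand plate and warp each onto a stage-matched reference for its species. Rehearse on mice, and check that your probes match bat sequence. Splitting left and right gives you 28 bat plates, enough for three stages in triplicate if ages allow.

Develop NBT/BCIP only to light blue, since dense stain blocks light and hides the anatomy you'll align on. A dark Fgf8 ridge can map into the mesenchyme and falsely overlap genes there, so try fluorescent tyramide detection for that probe, omitting glutaraldehyde. Embed in 1% low-melting agarose, dehydrate in methanol and clear overnight in BABB. Collect 400 views each of transmission (or tyramide fluorescence) for signal and autofluorescence for anatomy, then reconstruct with the facility's software.

In 3D Slicer, mirror the left plates, match about 20 anatomical landmarks, and apply that transform to the signal. Before committing any bats, confirm that mouse Fgf8 maps to the ridge. Even with fluorescence, check overlap there on sections.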